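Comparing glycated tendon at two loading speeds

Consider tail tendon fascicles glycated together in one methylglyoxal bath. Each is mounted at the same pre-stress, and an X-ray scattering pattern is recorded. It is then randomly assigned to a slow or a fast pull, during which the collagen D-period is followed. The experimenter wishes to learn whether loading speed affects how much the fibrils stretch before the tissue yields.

Calculate ordinary fibril strain, (D − D₀)/D₀, taking D₀ from each fascicle's first pattern. Read it at tissue yield, defined throughout by a 0.2% offset, and report the difference between speeds with a confidence interval.

Absolute periods take priority when a treatment shifts one group's D₀, because a shorter start then raises strain without any longer final period. Here, all fascicles shared one treatment, and speed was assigned after D₀ was recorded. Any shortening is common to both groups, so percentage strain answers the question directly.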